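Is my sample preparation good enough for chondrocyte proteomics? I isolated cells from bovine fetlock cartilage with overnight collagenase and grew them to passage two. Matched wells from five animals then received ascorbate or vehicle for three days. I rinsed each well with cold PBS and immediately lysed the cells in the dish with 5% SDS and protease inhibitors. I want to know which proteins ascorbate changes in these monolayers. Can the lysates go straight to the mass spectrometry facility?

Yes, send them as they are.

Collagenase isolation is a problem when the released cells are meant to represent chondrocytes inside the joint. Living cells spend the night responding to the digest, raising stress proteins such as HMOX1 and losing some regulatory proteins. For that purpose, you would fix the fresh cartilage in 0.1% paraformaldehyde for 2 hours at 4°C before adding any enzyme.

Your question, however, concerns the monolayers themselves, and you lysed them where they grew. Isolation took place two passages before treatment, and no enzyme incubation separates the state you care about from the moment of lysis. Fixative would have nothing further to preserve.

Measure the protein concentrations and submit equal amounts for routine reduction, alkylation and trypsin digestion on S-Trap columns, which also remove the SDS. Randomize the injection order. Then compare log2 intensities between ascorbate and vehicle, pairing by animal and applying the Benjamini-Hochberg correction. You can report the differences as effects of ascorbate on cultured chondrocytes.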